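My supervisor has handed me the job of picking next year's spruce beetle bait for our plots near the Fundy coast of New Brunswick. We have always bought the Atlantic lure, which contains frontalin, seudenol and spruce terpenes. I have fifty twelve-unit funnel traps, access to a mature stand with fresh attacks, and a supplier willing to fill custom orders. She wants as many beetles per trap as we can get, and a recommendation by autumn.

The choice of candidates matters most. If I only compare catalogue products, every trap will contain frontalin, and I may just find the best of several poor matches. Pheromones differ among populations, so I need to begin with what ours produces.

1. I will obtain eastern emission profiles, or have local beetles measured. Existing profiles support MCOL plus seudenol with spruce terpenes and no frontalin. I can reasonably hope for several times our usual catch, although the evidence is geographically narrow.

2. My five treatments will be that blend, that blend plus frontalin, the Atlantic lure, the Rocky Mountain lure and terpenes alone. Terpenes will be identical throughout. The first two isolate frontalin's effect. Without that pair I could not call it repellent, since any gain might come from putting MCOL and seudenol together.

3. I will set out ten complete blocks, randomizing treatments within each and keeping traps at least 15 m apart.

4. I will identify and sex the catch, separating out eastern larch beetles and counting the predator Thanasimus dubius. Then I will total each trap's collections. If a cup is lost, that date goes for its whole block, so that no bait is penalized.

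5. I will fit a Poisson mixed model, count ~ lure + (1 | block), and check for overdispersion, moving to a negative binomial if necessary. A likelihood ratio test against the model without lure comes next, followed by Tukey-adjusted contrasts.

6. I will size next year's order as target count divided by catch per trap. About three-quarters may be male, so any request for both sexes gets budgeted on females.

My recommendation will apply to this population at the release rates we use. It will not establish the best rates or the best bait out west.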